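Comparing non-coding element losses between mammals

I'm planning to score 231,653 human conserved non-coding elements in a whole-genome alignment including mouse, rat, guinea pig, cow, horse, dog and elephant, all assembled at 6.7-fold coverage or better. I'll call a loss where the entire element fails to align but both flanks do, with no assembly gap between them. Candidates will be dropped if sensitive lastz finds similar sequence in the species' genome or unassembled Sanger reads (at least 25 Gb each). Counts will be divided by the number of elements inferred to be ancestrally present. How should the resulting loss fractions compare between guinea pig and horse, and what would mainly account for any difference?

An element disappears by deletion, or by decaying beyond recognition once constraint relaxes. Both routes depend on how much mutation and DNA turnover a lineage has accumulated. The guinea pig lineage, with its short generations, has undergone roughly twice as much neutral substitution as the horse lineage, or somewhat more, and rodents also delete DNA rapidly.

That same speed could make the aligner miss surviving guinea pig elements, especially where repeat masking removes seeds. However, an element still under constraint should diverge much more slowly than its surroundings. You require the flanks to align, the whole element to be absent and a sensitive search to find nothing. Missed functional copies would have to make up a large share of your calls to explain the contrast, which is unlikely under those conditions.

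Library preparation and assembly can also remove sequence, since Sanger libraries underrepresent fragments that clone poorly and assemblers occasionally misjoin contigs. Random sampling at 6.7-fold coverage leaves only roughly 0.1% of bases unread, although cloning bias raises that. Such omissions normally leave gaps, which you exclude, while sequence dropped during assembly should appear in your read search. A false loss needs both missing reads and an apparently continuous assembly, so the remainder should be small.

I would expect guinea pig to show a clearly higher loss fraction than horse, plausibly by a few-fold as a rough estimate, with both retaining the great majority of elements. The main explanation is its longer molecular branch, with more substitutions and deletions over comparable time. Dividing by ancestral presence corrects for the number of elements available to lose, but leaves this rate difference intact. Plot loss fraction against neutral branch length before attributing any of it to lineage-specific selection.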